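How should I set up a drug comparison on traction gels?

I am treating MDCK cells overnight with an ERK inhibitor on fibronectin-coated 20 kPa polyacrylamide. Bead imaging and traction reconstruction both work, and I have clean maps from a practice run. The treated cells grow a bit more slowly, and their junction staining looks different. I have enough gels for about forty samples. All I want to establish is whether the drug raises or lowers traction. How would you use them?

Untreated epithelial traction is not a fixed baseline: it can be nearly three times as high at 80% coverage as in a closed sheet. If treated cells stay between those levels, the drug lowers traction in one state and raises it in the other. Matching at one coverage shows half of that picture, and pooling coverages can cancel the effect. I would spend the gels this way.

1. Cross vehicle and drug with about 80% coverage and complete closure. This matters more than extra replicates at one coverage. Never count a nearly closed field as closed.
2. Use a few gels to find seeding densities that reach those targets with identical culture time and exposure. Your treated cells will probably need heavier seeding. Include intermediate coverages if you can, to locate any drop.
3. Run the four conditions side by side, with two or three gels each, on at least three independent occasions. Let pilot variability set the final number.
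4. Record coverage, cell density and T = sqrt(mean(tx² + ty²)) per field, where tx and ty are the traction components. Use only the area under cells, and keep reconstruction settings constant.
5. Average per gel, then per experiment. Compute E = ln(T_drug / T_vehicle) in each state, then the interaction, E_100 − E_80, with a confidence interval across experiments.
6. Graph absolute T against coverage for both groups. If vehicle drops and drug does not, say that treated cells lack the confluence-associated drop. A higher value at closure is not by itself evidence of increased contractility.

Trust a flat response only if its interval is narrow and traction exceeds your noise floor. Graph T against density as well, because slower growth may mean less crowding. Cell pairs are useful for cell-cell forces but will not predict the sheet.

Support for the reversal is limited and its mechanism is unproven, so let your own control curve tell you the size and position of any drop.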